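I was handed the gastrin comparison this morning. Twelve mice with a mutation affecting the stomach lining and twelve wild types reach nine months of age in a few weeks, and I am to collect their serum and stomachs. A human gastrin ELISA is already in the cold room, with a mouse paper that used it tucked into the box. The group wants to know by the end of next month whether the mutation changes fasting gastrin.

What would I say if the groups came out equal? With only these animals, I could not distinguish unchanged gastrin from a kit that misses the rise. Human ELISAs can overlook even established hypergastrinaemia in mice, and a citation is no guarantee. That warning rests on one kit, with no cause identified, so I should test ours before judging it.

My first job is therefore to find sera from four mice known to have high gastrin, plus four matched normals. Mutants that cannot make acid would be ideal. Otherwise I can use prolonged, strong proton pump inhibition and confirm that acid is suppressed. I will also ask who runs a mouse-validated radioimmunoassay, which I would prefer anyway.

Collection needs matched ages and equal fasts. Blood goes onto ice at once, gets spun cold, and the serum goes to −80 °C with spare aliquots left untouched.

The study duplicates take 48 wells. That leaves 16 for standards and blanks, 16 for the control mice, and 16 for spikes and dilutions. I will dilute high serum into the normal range, since I may be looking for only a doubling. Those technical checks cannot stand alone, because a human spike says nothing about binding mouse hormone, and a cross-reactant may dilute perfectly well.

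I will read the control mice first, taking exp(mean ln positive − mean ln normal) with a Welch interval on the log scale. If they separate clearly and by about the expected factor, I analyse the genotypes likewise. If the difference vanishes or shrinks badly, I record the run as uninformative and send the spares for radioimmunoassay, however good the curve looks.

Finally, I will count parietal cells per gland at matching stomach sites, since luminal pH tells me little about secretory capacity. If cells are depleted but gastrin reads normal, I want a second assay.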